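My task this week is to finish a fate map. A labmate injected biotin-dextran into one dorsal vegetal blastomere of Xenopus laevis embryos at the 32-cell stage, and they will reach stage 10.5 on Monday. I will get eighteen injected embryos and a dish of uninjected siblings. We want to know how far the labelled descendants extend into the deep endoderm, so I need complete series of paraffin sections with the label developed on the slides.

Early Xenopus embryos are densely packed with yolk, and such embryos are reported to section better after a whole night in xylene. I would otherwise have chosen 30 minutes, given their size and xylene's reputation for making tissue brittle. The possible explanation, still untested, is that yolk exchanges solvent slowly and retains alcohol that excludes wax. My labelled cells lie in the yolkiest region, so a crumbled centre would cost me the answer.

On Monday I will fix in MEMFA for at least an hour, then leave the embryos in 70% ethanol for 24 hours.

Late on Tuesday, a few siblings get one hour in absolute ethanol and one in absolute isopropanol. That evening they go into **pure xylene for 12–16 hours** at room temperature. This is the step I must not trim.

On Wednesday morning I will infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm. I am looking for vegetal yolk that stays put and an intact blastocoel roof. A soft or missing centre should make me check for incomplete dehydration, clearing or infiltration before blaming too much xylene. Once the siblings cut well, the injected embryos follow the same route.

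Biotin-dextran survives this processing. To detect it, I will pass the slides through xylene, absolute ethanol and 70% ethanol for two minutes each, and wash in Tris-buffered saline at pH 7.5. They then sit overnight at room temperature in streptavidin–alkaline phosphatase at 1:5,000. After washing and equilibrating in phosphatase reaction buffer at pH 9.5, I will develop them overnight in 10% BM purple, in the dark at 4°C.

The clearing time is a working range based on one laboratory's experience, with no figure for the improvement. If it needs adjusting, I will split a sibling batch, alter only that time, and compare the fraction of intact sections per embryo.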